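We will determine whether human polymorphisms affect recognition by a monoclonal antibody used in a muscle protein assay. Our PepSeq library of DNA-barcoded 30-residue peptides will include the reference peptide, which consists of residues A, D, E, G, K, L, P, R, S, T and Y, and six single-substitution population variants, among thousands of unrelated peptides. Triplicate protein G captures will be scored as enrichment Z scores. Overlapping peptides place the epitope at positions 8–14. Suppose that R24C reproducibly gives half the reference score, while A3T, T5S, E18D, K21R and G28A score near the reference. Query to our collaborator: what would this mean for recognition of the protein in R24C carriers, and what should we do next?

The tempting inference is that carriers will be under-measured, and it depends on R24C differing from the reference only in how well the antibody binds. Yet position 24 is ten residues beyond the mapped epitope, and the substitutions on both sides of that epitope are tolerated. Noise cannot explain a reproducible loss, although a Z score depends on library representation and background, so half the score does not mean half the affinity.

A real distal effect deserves a hearing. Overlapping peptides define a binding core and can miss secondary contacts, and R24C is the only variant that changes charge. The conservative E18D and K21R substitutions hardly test that possibility. Losing arginine could also alter the peptide's association with its DNA tag. Still, nothing in the mapping points to an antibody contact at 24.

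The composition suggests a more economical explanation. The reference contains no cysteine, and none of the other five variants introduces one, so R24C alone carries a thiol. It could form adducts during library preparation or disulfides with other cysteine-bearing molecules in the pool, reducing accessibility or recovery while the epitope remains intact. Triplicates from one library would reproduce this faithfully. In the folded protein, that cysteine could be buried or remain reduced, so the peptide's behaviour need not transfer.

A serine at 24 would help separate thiol chemistry from loss of arginine, but would still leave the question about carriers unanswered. That requires the intact protein under the assay's own conditions.

The result would not establish impaired recognition in carriers. I think a peptide-format artefact, most plausibly involving the lone cysteine, is more likely, though unproven. Next, compare dilution series of full-length reference and R24C protein in the actual muscle protein assay, with concentrations established independently of this antibody. Do not report the variant as an assay interference on the PepSeq score.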